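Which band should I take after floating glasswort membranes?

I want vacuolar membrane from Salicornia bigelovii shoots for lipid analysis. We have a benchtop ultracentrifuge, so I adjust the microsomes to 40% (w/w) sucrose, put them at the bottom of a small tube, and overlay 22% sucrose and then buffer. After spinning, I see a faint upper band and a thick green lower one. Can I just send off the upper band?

Best answer: Keep both. Tonoplast from these shoots has an estimated density of 1.11–1.13 g/mL (26–31% sucrose), so most cannot float through 22%, which is only 1.09 g/mL. It probably remains in your green band.

That estimate rests on limited evidence, so measure it yourself. Spin microsomes on a continuous 20–45% gradient at 100,000 × g for about 14 hours at 4°C. Read twelve fractions by refractometry and blot for V-ATPase, plasma membrane H⁺-ATPase and PsbA. Then overlay future samples with steps just denser and just lighter than the V-ATPase peak, and collect between those steps.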